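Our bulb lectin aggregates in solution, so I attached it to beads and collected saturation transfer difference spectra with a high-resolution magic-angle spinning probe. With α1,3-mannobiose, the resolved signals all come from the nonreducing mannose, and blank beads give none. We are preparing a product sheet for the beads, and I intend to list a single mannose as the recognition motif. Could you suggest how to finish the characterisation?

Pack matched rotors with methyl α-mannoside, α1,6-mannobiose and your original disaccharide, each at 2 mM, and run blank beads for each. Spinning sharpens lines, but hydroxyl contacts remain invisible in D2O, so the second mannose could be essential despite a silent linkage proton. List a single mannose if all three bind. If only the original binds, the motif probably includes the second residue and its linkage. Confirm that or any mixed outcome by competition, and state the tested concentration beside every negative result.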